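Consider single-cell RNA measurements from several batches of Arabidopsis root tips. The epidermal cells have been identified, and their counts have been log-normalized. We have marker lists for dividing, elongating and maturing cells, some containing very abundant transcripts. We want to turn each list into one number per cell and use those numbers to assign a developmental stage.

Use Adjusted Neighborhood Scoring, which subtracts controls matched to each marker's mean. To see why, write the expression of gene g in cell i as x(g,i) = μ(g) + d(g,i), its mean across the pooled epidermal cells plus a deviation. Subtracting controls and averaging over markers gives

score(i) = mean[μ(g) − μ(controls)] + mean[d(g,i) − d(controls,i)].

The second term distinguishes cells. The first is a constant peculiar to each list. Standard binned controls can leave it large, because the top bin covers a huge expression range. Since adjacent stages differ little, that constant can choose the winner even for disjoint lists.

We therefore make the first term vanish. Sort genes by μ, remove the list's own genes, and give each marker the 100-gene window whose average is nearest its μ. Omit markers among the 50 most expressed genes, which lack enough higher neighbors. Then assign the highest-scoring stage.

Deviations average to zero, so scores should too. They are consequently relative to the cells included and cannot establish that a stage is present.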